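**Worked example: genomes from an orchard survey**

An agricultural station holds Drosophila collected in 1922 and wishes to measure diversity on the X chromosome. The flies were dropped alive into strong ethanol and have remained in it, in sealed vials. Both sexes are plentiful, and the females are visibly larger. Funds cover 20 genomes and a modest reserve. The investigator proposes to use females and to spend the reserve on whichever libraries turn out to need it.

The proposal is sound. Large specimens call for caution when tiny insects have been pinned and left to dry in air. There, preservation appears to matter more than mass: a 1 mg male can give a good genome while females are more often weak, possibly because they decay longer before drying. These flies went straight into ethanol and never passed through that slow drying. There is no reason to switch sexes or to add a special allowance for females, which also supply two X chromosomes at full depth.

Proceed in the ordinary way.

1. Select intact females from across the vials, recording the vial of origin. Differences in fluid condition can affect DNA quality.
2. Remove the ethanol and extract a few flies first, using lysis buffer with proteinase K. If bodies must be retained, two hours at 56°C without shaking is a reasonable starting point.
3. Measure fragment sizes before choosing a read length. Old fluid collections can still be badly degraded, and paired 50 bp reads suffice if inserts are near 50 bp.
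4. Sequence all libraries at low depth. Distribute the remaining effort according to their insert lengths, mapped fractions and duplication.
5. Mark finished genomes that fall below 10× depth or 80% breadth, and add reads where unsequenced molecules remain. For those still inadequate, retain the commonest base per site as a single allele.
6. Verify that X depth roughly equals autosomal depth. A ratio near 0.5 reveals a missorted male.
7. Compare the A/T share of singletons with that of modern flies. An excess suggests deamination, in which case diversity measures sensitive to rare alleles should omit them.

Even for pinned material, the evidence for a size effect is slight and differs among laboratories. The low-depth run is therefore the place to check any expectation about quality, and a few males from the same vials would allow a direct comparison.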